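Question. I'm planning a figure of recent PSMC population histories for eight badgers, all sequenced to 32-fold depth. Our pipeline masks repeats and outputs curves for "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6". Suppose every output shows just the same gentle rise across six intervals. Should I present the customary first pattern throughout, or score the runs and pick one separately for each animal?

Best answer. Applying one setting to everything can push its error into your estimates, much as fixing water diffusivity too high in muscle MRI makes fibres appear too thin. In PSMC, the symptom is a false peak in a single recent interval. Splitting the first interval can either remove or create it, which is why genomes sometimes need different patterns.

But that problem requires a result that depends on the setting. In your scenario, unsplit and split runs agree for every badger, and none contains an isolated spike. A gentle rise over six intervals isn't something to select against, so scoring would have nothing to correct.

Present "4+25*2+4+6" for all eight, state that the alternatives agree, and bootstrap with that pattern in the ordinary way.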